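Dear student,

It is easy to call a bacteria-bursting enzyme dead when it fails to clear a cloudy suspension as promptly as the normal version. Yet some mutants do little for an hour and then clear it rapidly, possibly because damage to the cell wall must first accumulate.

Veterinary laboratories meet this when typing Campylobacter by whether its hydrogen sulfide blackens a test strip. Slow producers are blank at three days and get mislabelled, although most show by five. In both tests, lateness passes for inability.

Now consider your plan.

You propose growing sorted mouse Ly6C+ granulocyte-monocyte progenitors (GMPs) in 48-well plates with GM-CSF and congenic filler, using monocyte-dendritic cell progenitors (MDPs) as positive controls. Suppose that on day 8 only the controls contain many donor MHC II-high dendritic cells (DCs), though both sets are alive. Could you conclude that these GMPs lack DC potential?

You could not. Your control is the quick enzyme, and it sets a deadline that your test cells cannot meet, so you would be denying them a capacity they have.

The delay is also much longer than the strip's two days. MDP-derived DCs peak by about day 7, but GMP-derived DCs peak after the second week, and Ly6C+ GMPs are similarly slow. Seed for three weeks, with half-medium changes every three to four days. Count donor DCs on days 7, 14, 17 and 21, expecting the late ones to be mostly CD32b-positive.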